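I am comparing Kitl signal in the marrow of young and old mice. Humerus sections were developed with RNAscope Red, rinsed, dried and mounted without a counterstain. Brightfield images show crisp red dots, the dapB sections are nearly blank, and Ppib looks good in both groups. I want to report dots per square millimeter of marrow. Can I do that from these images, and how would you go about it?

Your sections have no hematoxylin, which means the dots lie against almost colorless tissue. Brightfield undercounts in marrow when darkly stained, crowded nuclei conceal the red product, and in that case you would image its fluorescence through a TRITC/Cy3 filter before trusting an absence. Here there is no nuclear stain to conceal anything, so go ahead with the images you have.

Sample comparable regions of each bone, with the age groups coded so that you score blind. Outline the marrow, leaving out bone, folds and tears. Set color and size thresholds using dapB, apply them unchanged to every image taken at the same settings, and check a few fields by eye. Record merged clusters separately under one consistent rule.

Divide the dot count by the outlined area, and combine fields to get one value per mouse before comparing ages. Show dapB and Ppib alongside the results. Describe the outcome as signal per area, since a change could reflect either the number of expressing cells or the amount each one makes.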